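In embryos of a zebrafish line with body-wide, heat-inducible Etv2, a vascular transcription factor, four heat shocks 12 hours apart eliminate the muscle-to-vessel response that one shock produces. At 72 hours postfertilization, one or two shocks leave apparently converted fibers expressing the vessel reporter kdrl:GFP, whereas four leave none. Giving four pulses to reinforce conversion therefore backfires.

Four inductions also reduce the reporter in native vessels and cause swelling around the heart, which heat alone does not do. Why the muscle response disappears is unknown. Repeated Etv2 may suppress vessel identity, or it may simply injure the embryo and its converting cells.

For this conversion, give one 30-minute shock at 38.5°C at 24 hours postfertilization, then return embryos to 28.5°C. Responsiveness declines from 22 to 30 hours and then ends. Keep signaling by the growth factor VEGF intact so that converted cells survive and mature. Conversion is partial. In normal hosts shocked at 22 hours, roughly a quarter of fibers from transplanted inducible cells activate the reporter, and a few percent join functional vessels. Even one body-wide pulse damages native vessel sprouts.

Sustained induction works for making early vessel cells in some human cultures. Three continuous days of ETV2 can convert most pluripotent cells into vessel progenitors. Ten days plus TGF-β inhibition turns on the vessel marker KDR in about half of fat-derived cells, and withdrawal then improves their maturation. Why these systems differ from zebrafish isn't established. In culture, compare a pulse with several continuous days, with and without withdrawal, and choose by viability and by early and mature markers.

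Whether the loss extends to other lines, spacings or species, to muscle-restricted Etv2, or to other potent factors isn't established. Include a single-pulse group in those cases.

Before adopting repeated induction in embryos, split one clutch into groups given zero, one, two and four shocks, with equally heated siblings lacking the inducible gene. At 36, 48 and 72 hours postfertilization, count reporter-positive cells outside native vessels, including those that have lost their muscle shape. Score native vessels, blood flow and swelling too. Also assess each group 48 hours after its last shock, so that recovery times match.

If four shocks match one in response and health, either schedule will do. If the signal disappears but returns, allow longer recovery. If it stays lost in sick embryos, use one pulse, or test weaker or muscle-restricted induction. If it stays lost in healthy embryos, use one pulse.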